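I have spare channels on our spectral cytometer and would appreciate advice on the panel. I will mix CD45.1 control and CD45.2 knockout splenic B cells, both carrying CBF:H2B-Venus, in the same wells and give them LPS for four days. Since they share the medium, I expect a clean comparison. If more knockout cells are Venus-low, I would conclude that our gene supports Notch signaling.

Sharing a well does not make the genotypes differentiate equally. In these cultures, cells nearer the plasma cell stage are more often Venus-low at equal division number, so faster differentiation could mimic your predicted result.

Label both inputs with CellTrace Far Red, and add CD138, B220 and viability stains. Compare genotypes within the same dye peak and CD138 gate. Also stain Hes1 in dim and bright fractions, because about half of marginal zone B cells start out dim despite high levels of this Notch target. Pursue a signaling defect only if matched knockout cells have less of both Venus and Hes1.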